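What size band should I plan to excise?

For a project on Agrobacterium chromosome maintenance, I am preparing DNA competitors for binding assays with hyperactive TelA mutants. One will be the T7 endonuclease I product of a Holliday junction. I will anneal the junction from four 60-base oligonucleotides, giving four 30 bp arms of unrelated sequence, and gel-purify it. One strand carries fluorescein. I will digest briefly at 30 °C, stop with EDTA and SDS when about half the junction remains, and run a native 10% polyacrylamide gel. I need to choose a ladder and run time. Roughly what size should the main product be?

Four 60-base strands make a junction containing 120 bp in total. T7 endonuclease I binds as a dimer and nicks two opposing strands close to the branch point, splitting the junction into two pieces of two arms each. Each piece is therefore a duplex of about 60 bp with a nick near its middle. Because your arms have unrelated sequences, the branch point cannot migrate and spread the cuts along them.

The enzyme can cut either pair of opposing strands, but with equal arms both orientations give the same length. The single fluorescein just means that you see one of the two products from each event. Whether the labelled strand is itself cut would matter on a denaturing gel, but here roughly 30 bp of pairing holds each fragment in place, and neither 30 °C nor EDTA and SDS will melt that.

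The enzyme can also cut opposite a nick, which would reduce the product to single arms of about 30 bp. That reaction is considerably slower than junction resolution, however, and you are stopping while half of the preferred substrate remains to compete for enzyme. Any 30 bp band should be minor. Junctions nicked only once keep all four arms and should run near the starting material.

As for mobility, SDS removes bound enzyme, so a protein shift is unlikely. A central nick can slow a duplex slightly, but nowhere near enough to confuse it with the larger, branched junction on a 10% gel. Bromophenol blue runs at roughly 30 to 35 bp in this gel, comfortably ahead of your product.

Plan to excise a band at about 60 bp, the nicked duplex, well below the uncut junction. Use a 10 or 20 bp ladder covering roughly 20 to 200 bp, and run until the bromophenol blue is about three quarters of the way down, typically an hour at 100 V on a minigel. I am confident this will be the main product.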